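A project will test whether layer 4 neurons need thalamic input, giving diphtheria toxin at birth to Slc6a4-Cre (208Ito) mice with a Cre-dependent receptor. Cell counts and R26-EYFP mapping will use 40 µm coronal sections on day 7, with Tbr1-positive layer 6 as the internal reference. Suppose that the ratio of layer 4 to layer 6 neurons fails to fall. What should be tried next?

The reference is assumed to be untouched on evidence gathered a week after treatment. Yet a sign that distinguishes two populations in one state may be common to both in another. Pink interiors ordinarily identify infected root nodules, but hormone-treated chickpeas make uninfected swellings that turn pink too.

Here the shared sign is driver activity, which extends beyond thalamus in the newborn. If the reference layer also loses cells, the shrinking denominator can conceal a real layer 4 deficit or even reverse it.

Absence of fluorescence at the endpoint is no proof of escape, even with permanent recombination. Layer 6 carries weak label at birth that disappears, for unknown reasons, by day 7. Roughly half its Tbr1-positive neurons die, probably killed directly.

Replace the ratio with counts in fixed-width strips, expressed against toxin-treated Cre-negative littermates. Map the reporter at birth and choose specificity controls that are unlabelled then, here layers 2/3 and 5. Stain for death every day, since the deep-layer surge on days 5–6 is almost over by the endpoint.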